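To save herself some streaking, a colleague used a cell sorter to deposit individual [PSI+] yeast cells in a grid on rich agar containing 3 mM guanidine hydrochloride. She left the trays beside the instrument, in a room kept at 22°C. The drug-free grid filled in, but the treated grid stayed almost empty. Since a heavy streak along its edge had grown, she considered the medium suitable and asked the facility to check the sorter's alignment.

Suspect the incubation temperature first. Although 3 mM guanidine barely troubles yeast at 30°C, it can prevent even wild-type colonies near 22°C. Sparse cells suffer more than streaks, so her growing streak says little about single sorted cells. She should repeat the sort and incubate at 30°C. If she needs 22°C, she should sort onto 0, 0.5, 1, 2 and 3 mM at that temperature and choose the highest dose that reliably gives colonies. She must then verify prion loss on drug-free medium, because a tolerated dose may not cure.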